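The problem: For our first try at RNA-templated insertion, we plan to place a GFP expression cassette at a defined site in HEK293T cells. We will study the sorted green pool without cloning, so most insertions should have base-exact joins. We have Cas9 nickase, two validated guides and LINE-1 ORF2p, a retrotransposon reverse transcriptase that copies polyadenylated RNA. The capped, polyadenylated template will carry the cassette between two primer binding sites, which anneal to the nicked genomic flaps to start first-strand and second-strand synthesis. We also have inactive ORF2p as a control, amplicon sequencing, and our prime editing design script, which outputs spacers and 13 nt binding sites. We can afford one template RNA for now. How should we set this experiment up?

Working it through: The design depends on which priming reaction wins, because any complete cassette can turn a cell green wherever it lands. Your intended reaction has a few target copies per cell. Native ORF2p, as I know from LINE-1 biology, also has an endonuclease that nicks common T-rich sequences and uses them to prime on poly(A). The genome offers millions of such sites, and your template has the tail. Even very inefficient use of them could dominate the pool. Inactive ORF2p would remove both routes, while target amplicons would miss the stray insertions altogether.

Next, consider whether the intended priming is strong enough. Thirteen bases work in prime editing because the binding site is tethered to Cas9, right beside the flap. Your template must find it separately. A thousand RNA copies in a nucleus amount to only a few nanomolar, and a 13 base duplex can be marginal at 37 degrees at that concentration. Cas9 exposes about 17 bases of flap, so a longer site can use all of those and potentially invade the neighbouring duplex. Longer pairing should also help the second end find its proper register before repair joins it imprecisely. About 30 bases is my judgement, rather than a known optimum.

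Direct translation of the RNA worries me less, since that fluorescence fades over a week or two and your inactive control shows when it has gone. Dropping the poly(A) tail is unattractive because it supports RNA stability and ORF2p binding.

I would therefore order the template with roughly 30 nt binding sites, each anchored exactly at its nick, instead of the script's defaults. The 3′ site should complement the first flap, and the 5′ site should match the second flap so that its cDNA copy can anneal. Deliver it with both guides, the nickase and an endonuclease-dead ORF2p that retains reverse transcriptase activity. Sort once the control is dark, then sequence both junctions as your readout.

I am fairly confident about disabling the endonuclease and less sure of the best length. Whether most joins are exact remains something this first run must establish.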